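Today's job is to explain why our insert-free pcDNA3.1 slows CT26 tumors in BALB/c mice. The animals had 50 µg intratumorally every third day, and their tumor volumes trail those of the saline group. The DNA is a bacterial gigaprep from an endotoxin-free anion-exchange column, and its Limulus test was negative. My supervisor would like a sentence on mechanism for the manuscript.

Writing "CpG motifs" would be premature, because Limulus testing misses some co-purified bacterial immunostimulants. First I'll extract part of this batch three times with 0.03 volumes of TE-equilibrated Triton X-114. Each round means mixing, icing for 15 minutes, warming at 37°C for ten, spinning at room temperature and keeping the top phase. After isopropanol precipitation, I'll compare tumor growth against saline and unextracted DNA, matching dose and supercoiling. Support for this is limited, so my mice must decide. Lost activity implicates a contaminant, while persistent activity justifies investigating the DNA.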